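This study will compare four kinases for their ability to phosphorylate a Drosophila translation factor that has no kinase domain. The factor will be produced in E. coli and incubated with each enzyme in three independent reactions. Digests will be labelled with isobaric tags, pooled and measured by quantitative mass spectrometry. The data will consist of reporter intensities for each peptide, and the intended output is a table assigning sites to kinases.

All assignments will be made against a measured starting level. The factor may acquire serine, threonine and tyrosine phosphorylation inside E. coli, so detection alone could make a bacterial site look like a target of all four enzymes. Because the prevalence of this background is not established, untreated stock will first be checked by immunoblot and mass spectrometry.

One preparation will supply every channel. Each multiplex will include untreated, no-kinase, no-ATP and inactive-kinase samples, and searches will allow phosphate on all three residues. Phosphatase treatment will not replace these channels, since removal can be incomplete. If it is used, its effect will be verified and the enzyme removed or inhibited before the reactions.

For each site, phosphopeptide intensity will be divided by substrate abundance in that channel. The no-kinase ratio will then be subtracted from the complete-reaction ratio. A site will be assigned only if this difference is reproducibly positive and requires ATP and active kinase. Assignments will be checked by testing mutants for reduced new incorporation. Regions lacking peptides will be reported as undetermined.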